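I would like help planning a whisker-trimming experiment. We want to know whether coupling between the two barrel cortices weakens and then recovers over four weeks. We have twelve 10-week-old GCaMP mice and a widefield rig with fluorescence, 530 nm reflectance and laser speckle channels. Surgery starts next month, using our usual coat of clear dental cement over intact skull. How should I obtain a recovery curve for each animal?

Change the skull covering first. Self-setting cement can trap permanent defects, and a hidden patch over one barrel field removes the corresponding left-right pairs from your curve. NOA61 optical adhesive lets you correct defects before UV hardens it.

1. Glue the plate to dry bone, outside the field, and wait ten minutes. Omit EDTA, which adds no evident clarity, and urea/detergent, whose later clouding could mimic lost coupling.
2. Place a little NOA61 centrally, clear any bubbles and lower a 10 mm coverslip.
3. Fill from the edges, then remove every remaining bubble under magnification.
4. Shield the eyes and cure just until solid. Try two to five minutes at 310–330 nm on a spare drop first.
5. Cap the glass before cementing around the plate.

Support for this preparation is limited and mixed, so check your windows on surgery day and weekly. Exclude patches that look black in speckle flow maps, along with their mirror pixels. For each mouse, plot the mean left-right correlation relative to its pretrimming baseline, using only pairs visible throughout.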